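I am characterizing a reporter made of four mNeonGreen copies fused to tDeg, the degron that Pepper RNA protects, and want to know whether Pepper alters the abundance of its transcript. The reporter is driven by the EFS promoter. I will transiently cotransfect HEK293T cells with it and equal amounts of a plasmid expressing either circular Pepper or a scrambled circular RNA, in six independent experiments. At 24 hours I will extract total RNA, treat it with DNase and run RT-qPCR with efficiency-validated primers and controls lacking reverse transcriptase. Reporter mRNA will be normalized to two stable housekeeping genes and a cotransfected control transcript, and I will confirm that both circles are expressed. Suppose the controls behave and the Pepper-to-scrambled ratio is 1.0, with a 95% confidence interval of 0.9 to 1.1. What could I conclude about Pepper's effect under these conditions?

A ratio of 1.0 is informative only if a real change could have shown up, so it is worth considering what might pin your measurement there. In a transient transfection, the obvious candidate is plasmid DNA. It is abundant, carries the same sequence as the message, and would contribute equally in both groups. Your DNase treatment addresses it, and clean controls without reverse transcriptase show that what you are amplifying comes from RNA.

Normalization could also conceal an effect if Pepper moved the references along with the reporter. That would require two stable housekeeping genes and a cotransfected transcript to shift together by a matching amount, which is unlikely. The cotransfected control also accounts for differences in delivery, while the scrambled circle matches the burden of making a small circular RNA. Since you will confirm both circles, a failure to express Pepper cannot explain the result either.

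The four mNeonGreen copies deserve a moment, because primers within the repeat could find four targets in each transcript. That would affect an estimate of absolute copy number. Here the same construct appears in both groups, so the factor cancels in your ratio. Nor does the degron complicate the reading. It governs how quickly the protein is destroyed, and your assay measures RNA directly, however bright or dim the cells become. An unchanged transcript level is what that mechanism would lead you to expect.

What remains is precision and scope. An interval of 0.9 to 1.1 across six independent experiments puts a useful bound on the effect, which is stronger than merely failing to find significance. It describes abundance at one time, without separately measuring transcription or decay, but abundance is what you asked about.

I would run the experiment as designed. With that result, you could conclude with good confidence that, relative to the scrambled circle, Pepper changes the abundance of this EFS-driven reporter transcript by no more than about 10% in either direction in HEK293T cells at 24 hours.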